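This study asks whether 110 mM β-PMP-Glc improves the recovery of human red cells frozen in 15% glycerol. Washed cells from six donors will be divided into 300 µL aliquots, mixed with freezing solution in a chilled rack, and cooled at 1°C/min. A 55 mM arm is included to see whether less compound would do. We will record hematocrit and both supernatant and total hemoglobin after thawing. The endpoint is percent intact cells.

Chilled mixing alone could wrongly condemn the additive, so we will add holds of 0, 5, 10 and 30 minutes, both on ice and at room temperature, with staggered starts. Each aliquot will be compared with its donor's identically handled glycerol control. The primary contrast is 110 mM after 10 warm minutes. Holds will not be pooled, because a gain of 10–20 percentage points can become a similar loss when incubation is cold or omitted. Doses will be analyzed separately, since halving can also cause harm. Evidence for this window is limited, and the time course will check it.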